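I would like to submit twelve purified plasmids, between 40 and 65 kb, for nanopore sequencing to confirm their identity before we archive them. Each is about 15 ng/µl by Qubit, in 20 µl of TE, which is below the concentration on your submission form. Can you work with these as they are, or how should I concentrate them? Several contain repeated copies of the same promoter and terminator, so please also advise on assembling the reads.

They should be workable as they are, so please don't concentrate them yet. You have about 300 ng of each, and rapid barcoding typically uses 50 to 200 ng in about 10 µl. Put the measured concentrations and sizes on the form and ask for them to be accepted as low-concentration large plasmids before shipping, since a standard workflow may dilute them or assume a smaller size. Mention the TE too. The usual 1 mM EDTA can interfere with library preparation, so a buffer exchange may be needed.

If so, or if the minimum is firm, add an equal volume of AMPure XP beads, bind for ten minutes, and wash twice with 80% ethanol. Dry for only about 30 seconds, then elute in 6 to 10 µl of 10 mM Tris, pH 8, for 15 minutes at 37 °C. Expect roughly 20 to 35 ng/µl after losses, and try one sample first. Mix by flicking, because vortexing shears plasmids this large. Avoid drying them down, which concentrates the EDTA as well. If you need more than that, make a fresh prep from a larger culture, and in any case keep some material for the archive.

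Repeated promoters and terminators are rarely a problem, because reads of several kilobases span them into unique sequence. Aim for 50- to 100-fold coverage, request the raw FASTQ files, and assemble the reads longer than about 5 to 10 kb with Flye. Then align the assembly to your expected map, and map the reads to that reference with minimap2, looking for coverage steps or clusters of split reads that indicate deletions or mixtures. For long tandem arrays, confirm the copy number from individual reads spanning the whole array.

An assembly at exactly twice the expected length is often an assembler artefact, so check read lengths before calling it a dimer. Isolated differences in homopolymers or Dam and Dcm sites may be basecalling errors, and Sanger sequencing will settle any that matter.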